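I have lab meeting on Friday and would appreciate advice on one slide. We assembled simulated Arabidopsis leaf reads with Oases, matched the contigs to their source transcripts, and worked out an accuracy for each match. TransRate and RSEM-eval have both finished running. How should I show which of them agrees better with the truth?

An accurate but redundant contig can lose its reads to a better contig and get a bottom score. Enough of these can decide which scorer correlates better with accuracy, so your slide needs two panels.

In the first, show both Spearman correlations across all matched contigs. In the second, recalculate both after excluding any contig with TransRate's minimum or an RSEM-eval impact score at or below zero, checking those cutoffs against assigned reads. Claim a winner only if the panels agree. If the order flips, say that it depends on the bottom-scored contigs.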